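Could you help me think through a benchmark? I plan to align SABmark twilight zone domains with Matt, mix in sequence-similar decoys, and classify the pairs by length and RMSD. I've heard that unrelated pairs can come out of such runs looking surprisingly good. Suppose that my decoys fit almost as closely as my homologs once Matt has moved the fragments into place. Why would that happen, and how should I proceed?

Expect low values for your decoys. On these domains, bending removes much of the deviation between unrelated structures, despite Matt's penalties and its 45° limit per junction. The bent RMSD ends up a worse discriminator than a rigid RMSD over identical matches.

The reason is unsettled. Decoys may contain locally similar pieces that bending brings into register. Alternatively, Matt's preference for tightly fitting fragments may give nearly any pair a low bent RMSD. My plan would be the same under either explanation.

1. Save the N residue pairs from the bent alignment, before the final pass adds short segments.
2. Ignore the fragment transformations and retrieve those residues' Cα positions from your input files.
3. Fit all of them together with one Kabsch superposition and calculate the RMSD.
4. Score each pair as RMSD − mN, with low values indicating homology. Tune m and the cutoff to exclude the most random decoys while retaining at least 90% of known homologs.

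Evaluate that rule on withheld superfamilies and your sequence-similar decoys, and base the benchmark's calls on the rigid score.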